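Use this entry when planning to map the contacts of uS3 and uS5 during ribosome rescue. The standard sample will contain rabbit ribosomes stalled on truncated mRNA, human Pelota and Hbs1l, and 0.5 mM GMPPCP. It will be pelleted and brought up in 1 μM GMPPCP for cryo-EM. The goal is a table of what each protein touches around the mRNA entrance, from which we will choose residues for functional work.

1. Build uS3, uS5, the nearby rRNA and Pelota's β3′-β4′ loop. The loop enters the channel and must be accounted for before anything is called extra.

2. Write down every reagent at the highest concentration used at any stage. Enter GMPPCP as 0.5 mM. This step matters most, because the final buffer suggests that only Hbs1l should hold nucleotide. Yet GMPPCP-like density can appear at the latch between h18, h34 and uS3 after resuspension at 1 μM. The basis for this is thin and the cause unsettled, so examine each map yourself.

3. Try GMPPCP in compact latch density before trying a flexible domain. Yeast structures suggest the Hbs1 N-terminal domain, but maps of our type of complex show neither that contact nor the Hbs1l extension. Copying the yeast assignment could send us mutating uS3 to disrupt an interface that isn't there.

4. Follow homology where density resembles a protein fold or connects to a modeled chain, since those features are good reasons to build protein.

5. Compare vacant-channel maps prepared with and without GMPPCP, if we have them, because a co-purified nucleotide could pass step 3 too. Match the resolution and require the same bound factors, or a vanished feature could be vanished protein. Retain the assignment if the density diminishes without the reagent.

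6. Reserve omission or substitution of GMPPCP for cases where a conclusion still depends on the site. The test takes a new dataset and works only if the factors remain bound, and omission may cost us the trapped Hbs1l complex.

7. Complete the table. If GMPPCP fits badly or the density remains without it, test a co-purified nucleotide, RNA fragment or short peptide, or leave the site empty. Otherwise, enter it as a probable reconstitution artifact with the assembly concentration, and do not use it to propose a rescue function for uS3 or uS5.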